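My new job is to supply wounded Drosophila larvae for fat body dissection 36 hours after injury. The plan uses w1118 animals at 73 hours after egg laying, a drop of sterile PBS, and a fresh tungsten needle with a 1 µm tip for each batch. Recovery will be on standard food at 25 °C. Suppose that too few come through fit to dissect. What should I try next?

The natural suspect would be a blunt needle, but a fresh 1 µm tip leaves little to improve. More relevant is that I'm puncturing something inflated. When the inside is at higher pressure than the outside, even a neat hole can let soft material be pressed through.

Here that material is gut and fat body, which larvae at this stage regularly expel in PBS. If I put a poor yield down to clumsiness, I could spend weeks practising while continuing to ruin the tissue I'm meant to supply.

The thing to change is the liquid, and I may as well pilot that at the outset. Puncturing under mineral oil keeps the organs in. I have no proven explanation or success rate for it, so I'll measure my own yield. I'll set 50 µL of oil on about eight sheets of parafilm, prick the side of abdominal segment 7 or 8, and leave every group in oil on ice for ten minutes before feeding. I'll count and discard larvae with protrusions after the hold, and count survivors next day. If extrusion is still common, I'll check first that oil covers the puncture site, and then how deep I'm going.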